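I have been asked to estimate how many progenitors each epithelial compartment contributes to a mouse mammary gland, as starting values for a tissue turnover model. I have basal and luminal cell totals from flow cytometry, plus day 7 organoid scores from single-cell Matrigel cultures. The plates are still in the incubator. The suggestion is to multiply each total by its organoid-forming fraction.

That product would inherit a bias. Luminal progenitors often make clones too small to see, so I could lose about half of them while retaining most basal ones, and the model would overweight the basal compartment.

I need each well dissociated and replated separately in a colony assay, including those scored blank. My multiplier will be wells yielding colonies divided by wells assayed. Colony-forming cells per positive clone will be a separate parameter. Both describe potential after culture, so neither establishes what these cells do in the gland.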